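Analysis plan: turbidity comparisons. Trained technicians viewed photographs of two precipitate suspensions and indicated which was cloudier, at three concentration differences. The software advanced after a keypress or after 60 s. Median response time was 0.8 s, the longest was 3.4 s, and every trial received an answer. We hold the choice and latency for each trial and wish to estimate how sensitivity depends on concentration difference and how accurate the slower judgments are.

We will use a standard diffusion model with fixed bounds.

That choice would be doubtful if technicians had learned a time limit close to their natural response times. Such a limit, even without a penalty, can lead people to settle for progressively weaker evidence. They then miss hardly any trials, while accuracy at every difficulty sinks towards 50% at the limit. Here the slowest answer left more than 56 s to spare. The timeout exerted no pressure, and the absence of omissions needs no special explanation.

For each technician, we will estimate one mean drift rate per concentration difference, together with boundary separation, non-decision time and drift variability, by maximum likelihood. Drift rate will be our measure of sensitivity. We will report accuracy over the observed latencies only, with no extrapolation to 60 s. Somewhat poorer accuracy on slow trials is expected from drift variability alone.

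Because laboratories disagree about when bounds stay constant, the analyst will check predicted against observed accuracy and latency quantiles, paying particular attention to the slow tail.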